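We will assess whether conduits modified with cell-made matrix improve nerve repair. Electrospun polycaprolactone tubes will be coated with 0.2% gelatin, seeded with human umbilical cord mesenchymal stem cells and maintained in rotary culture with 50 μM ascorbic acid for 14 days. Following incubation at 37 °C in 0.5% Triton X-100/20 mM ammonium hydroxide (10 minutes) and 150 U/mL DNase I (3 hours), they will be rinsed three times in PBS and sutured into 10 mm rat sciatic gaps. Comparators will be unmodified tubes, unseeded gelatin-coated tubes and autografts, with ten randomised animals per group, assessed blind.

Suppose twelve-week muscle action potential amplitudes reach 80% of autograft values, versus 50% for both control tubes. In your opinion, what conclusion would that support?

The obvious reading is that matrix modification improves recovery, since gelatin alone adds nothing and assessment is randomised and blind. Could decellularisation have stripped away the matrix being credited? That would require near-total removal, whereas ten minutes in dilute Triton and ammonium hydroxide is a mild, standard treatment that generally leaves assembled collagen and fibronectin in place. Any partial loss would tend to shrink the benefit and would not explain a 30-point advantage over both controls. Provided that gap exceeds the variation between animals, the reading holds: matrix-modified conduits improve twelve-week electrophysiological recovery, consistent with better muscle reinnervation, from half to about four-fifths of the autograft level.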